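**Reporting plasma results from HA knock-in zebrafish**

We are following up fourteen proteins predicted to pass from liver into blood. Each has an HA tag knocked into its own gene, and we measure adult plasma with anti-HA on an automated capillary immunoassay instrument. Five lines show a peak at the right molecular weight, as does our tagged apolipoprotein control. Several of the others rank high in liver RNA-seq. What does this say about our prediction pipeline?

**Best answer:** It says little until you know how often the instrument finds a tagged protein that belongs in plasma. Capillaries share the weaknesses of an anti-GFP western: processing can remove the epitope, tagging can impair secretion, and weak signals sink into the baseline. An abundant apolipoprotein won't reveal those losses, which could be large.

Assemble a reference set of five or more established plasma proteins as HA knock-ins, ranging from scarce to plentiful and varying in size and processing. Use identical collection, loading and peak criteria, with untagged fish for background and an intracellular HA line for leakage.

If k of n references appear, sensitivity is s = k/n, and the false-negative rate is 1 − s. Leave the failures in n. The 95% interval for s is [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84).

Fourteen correct predictions should yield about 14 × s positives. Were s near 0.4, five would be unremarkable. Were a well-matched set almost fully detected, five would cast doubt on the pipeline.

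The nine without peaks stay undecided whatever their RNA rank, since transcripts need not track detectable plasma protein. Try enrichment for those you care about.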